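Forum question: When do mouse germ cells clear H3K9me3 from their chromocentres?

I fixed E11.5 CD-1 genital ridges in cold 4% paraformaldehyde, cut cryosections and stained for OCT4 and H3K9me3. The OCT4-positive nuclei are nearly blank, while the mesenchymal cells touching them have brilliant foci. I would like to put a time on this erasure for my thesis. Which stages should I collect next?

Best answer: First check that anything is erased. After routine fixation, E11.5 germ cells can look negative while retaining H3K9me3. Your mesenchyme stains either way, so it cannot validate the blank nuclei.

Wash spare cryosections in PBS and **post-fix them on the slide for 30 minutes at 37 °C**, reasonably in 4% paraformaldehyde. Rinse, block and stain, skipping antigen retrieval. Extra fixation preserves the signal, so expect somewhat reduced but persistent foci. Then stain drying-down nuclear spreads from fresh ridges, and claim loss only if both preparations show it.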